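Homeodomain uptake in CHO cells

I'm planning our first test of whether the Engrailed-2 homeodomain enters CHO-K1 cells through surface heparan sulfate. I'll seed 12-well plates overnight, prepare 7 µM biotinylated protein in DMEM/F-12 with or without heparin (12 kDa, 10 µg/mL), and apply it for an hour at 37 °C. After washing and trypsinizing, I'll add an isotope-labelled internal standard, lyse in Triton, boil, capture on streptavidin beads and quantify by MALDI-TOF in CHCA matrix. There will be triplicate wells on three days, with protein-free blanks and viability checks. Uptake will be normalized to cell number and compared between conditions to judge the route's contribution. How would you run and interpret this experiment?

Before trusting a difference between these wells, I want to know what the mass spectrometer counts and what the heparin actually does. Surface-bound protein could masquerade as uptake, but trypsin should digest this lysine- and arginine-rich domain, and measuring the intact mass excludes its fragments. Provided the labelled standard is also biotinylated, it corrects for capture and ionization, while boiling limits degradation after lysis. Those steps seem sound.

The competition is less convincing once I convert the units. Heparin at 10 µg/mL and 12 kDa is about 0.83 µM, against 7 µM protein, or roughly eight proteins per chain. A chain has about 20 disaccharides and, as a rough estimate, might hold three to five homeodomains. Even with tight binding, around half the protein could remain free. Several micromolar free protein might sustain nearly normal uptake, so heparan sulfate could look unimportant simply because the competitor ran out.

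That ratio also puts the mixture roughly near charge balance, where cationic protein and heparin can aggregate. Aggregates could remove available protein or settle onto cells and increase the signal. Blanks, viability and the internal standard could all look normal in either case. More heparin would address the shortage, but even strong inhibition would mainly show that soluble heparin sequesters the protein, leaving the role of the cells' own heparan sulfate uncertain.

I would keep the workflow and make two changes. First, I would titrate heparin into molar excess, using about 10, 100 and 500 µg/mL, the last being roughly six chains per protein. Second, I would run heparan sulfate-deficient pgsD-677 cells alongside CHO-K1. Reduced uptake both with excess heparin and in the mutant would support a heparan sulfate contribution, while inhibition by heparin alone would leave it unproven. I am confident that the original dose risks understating this route, though less sure that aggregation would occur.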